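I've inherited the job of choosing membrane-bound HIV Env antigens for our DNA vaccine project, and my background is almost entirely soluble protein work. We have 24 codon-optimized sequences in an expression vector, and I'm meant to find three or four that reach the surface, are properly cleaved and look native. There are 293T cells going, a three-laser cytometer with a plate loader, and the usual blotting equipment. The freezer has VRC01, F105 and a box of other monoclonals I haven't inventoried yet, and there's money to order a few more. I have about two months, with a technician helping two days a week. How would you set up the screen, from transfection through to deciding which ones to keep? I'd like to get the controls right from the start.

I'd screen all 24 by flow on unfixed cells, then check cleavage in the best eight.

1. Spend the first two weeks on antibodies and a pilot. You want 2G12 and PGT121 for surface level, PGT145 and PGT151 for native, cleaved trimer, and F105 and 17b for open or uncleaved Env. Use VRC01 only to describe epitope access. Glycan shielding can leave a good Env dim with it, so ranking on VRC01 or VRC01/F105 can lose candidates.
2. Include empty vector, secondary-only and compensation controls, with tail-truncated JR-FL or BG505 as a positive and its cleavage-site mutant as a negative. JR-FL binds apex antibodies variably, so BG505 is safer there.
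3. Transfect six-well plates with 2 µg Env plasmid, 0.2 µg GFP plasmid and PEI at 3:1 by mass. Harvest at 48 hours with EDTA, avoiding trypsin.
4. Stain 200,000 cells per well at 5 to 10 µg/mL for 45 minutes on ice, followed by an anti-human Alexa 647 secondary and viability dye. Filter, then record medians on live, GFP-positive singlets across three transfections. Subtract mock, divide each signal by 2G12 or PGT121, and set cutoffs from controls normalized to the same marker.
5. Around week six, blot surface-biotinylated material on reducing gels for gp120, gp41 and residual gp160, since lysates overrepresent uncleaved precursor. Check supernatants for shedding.

Keep those with good surface levels, clear cleavage, strong trimer-specific binding and weak F105 and 17b. Never reject on one dim antibody, because isolates can lack individual epitopes. Expressed Envs that bind neither set are unresolved, so blot them beside their own cleavage-site mutants. If everything is dim, try tail truncation. Furin cotransfection can diagnose poor cleavage, but rank without it, as your vaccine won't supply it.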